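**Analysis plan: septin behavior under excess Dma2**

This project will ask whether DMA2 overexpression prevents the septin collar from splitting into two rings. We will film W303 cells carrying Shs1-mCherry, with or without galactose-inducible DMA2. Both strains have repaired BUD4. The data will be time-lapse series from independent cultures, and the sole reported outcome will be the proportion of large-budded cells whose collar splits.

The two existing strains will be compared directly. The BUD4 allele changes the answer when TEM1-Q79L is tested for restoring division in DMA2-overexpressing cells, because cytometry shows full rescue with W303's truncation and not with the repaired gene. Such a claim needs cytometry on the filmed strain. Our endpoint is septin splitting alone, which excess Dma2 blocks with either allele, so neither a second background nor cytometry is required.

Both cultures will receive galactose about 90 minutes before imaging. Frames will be collected every 2 minutes for 2 hours at 30 °C. A scorer unaware of genotype will follow each large-budded cell and record whether its collar becomes two rings or persists. The same minimum follow-up time will apply to both strains, so that cells budding near the end of a movie are not counted as blocked.

For each culture, we will divide the number of cells with split collars by the number scored. A consistently much lower fraction with induced DMA2 will be reported as a block in septin splitting.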